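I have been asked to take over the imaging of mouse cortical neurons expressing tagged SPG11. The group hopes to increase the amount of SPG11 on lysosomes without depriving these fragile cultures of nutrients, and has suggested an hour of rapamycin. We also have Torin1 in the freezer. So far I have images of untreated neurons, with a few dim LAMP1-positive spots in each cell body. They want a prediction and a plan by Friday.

I should first work out where mTORC1 will be. Nutrient withdrawal switches the Rags and lets it go. With the drug in full medium, the Rags should remain in their fed state, and the inhibited kinase gets trapped on lysosomes, where it might block other partners. In HeLa cells, either inhibitor strips AP-5/SPG11/SPG15 to below fed levels within an hour. So my prediction is a decrease, which would defeat our purpose.

I cannot assume neurons will match. Nor is this true of every Rag partner, since TFEB builds up on lysosomes with Torin1.

I will pilot an hour each of vehicle, starvation, 200 ng/ml rapamycin and 250 nM Torin1, staining for the tag, mTOR and LAMP1. I need to see whether mTOR disperses on starvation and stays put with the drugs. Because my baseline is dim, RagC knockdown will show whether I can detect a loss at all.

Released protein could make cell bodies look brighter, so I will count puncta at a fixed threshold, keep the zeros, and calculate treated mean over vehicle mean for each culture.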